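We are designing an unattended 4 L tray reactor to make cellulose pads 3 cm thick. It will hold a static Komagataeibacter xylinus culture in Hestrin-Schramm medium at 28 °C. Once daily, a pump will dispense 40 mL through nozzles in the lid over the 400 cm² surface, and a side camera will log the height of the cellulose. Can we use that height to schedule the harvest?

Height readings describe one pad only if the cellulose is continuous. Your pump delivers 1 mm daily, enough to submerge floating pellicles, so the camera would be tracking a heap of unjoined films.

Build in stainless steel mesh, fixed at the initial fill line from inoculation onward, to hold the first pellicle up. Specify 1 mm openings, because cellulose won't attach at 0.18 mm and harvesting wastes more at 2 mm. Start the pump after the pellicle forms in the mesh, and strip off the pad when the camera shows 3 cm.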